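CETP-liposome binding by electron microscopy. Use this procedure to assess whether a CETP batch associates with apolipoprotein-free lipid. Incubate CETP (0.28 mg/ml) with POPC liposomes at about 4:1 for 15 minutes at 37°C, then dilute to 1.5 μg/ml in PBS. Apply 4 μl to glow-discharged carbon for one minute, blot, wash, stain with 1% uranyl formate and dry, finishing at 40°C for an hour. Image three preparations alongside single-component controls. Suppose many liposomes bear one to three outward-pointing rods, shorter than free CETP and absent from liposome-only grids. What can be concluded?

A false positive here would most plausibly arise during adsorption and drying, when free CETP could land beside a liposome and appear attached. Single-component grids cannot reveal this, because it requires both components. However, chance contact would have to decorate many liposomes, which demands a crowded background, and 1.5 μg/ml should give sparse coverage. It would also produce randomly oriented, often full-length rods. Consistently outward-pointing, shortened rods fit that explanation poorly, and comparing rod density at liposome edges with nearby carbon would quantify it.

Shortening itself needs more care, since tilt or overlap with a flattened, stain-rimmed liposome can hide part of a rod. These effects could account for a few nanometres, enough to distort an insertion depth, but they do not explain why rods gather at liposomes.

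The supported conclusion is that this CETP batch associates directly with POPC liposomes without needing apolipoproteins. The geometry suggests end-on binding and is consistent with partial insertion of one end into the lipid. The images do not establish which end binds, the exact depth, the affinity or whether the batch is active in lipid transfer.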